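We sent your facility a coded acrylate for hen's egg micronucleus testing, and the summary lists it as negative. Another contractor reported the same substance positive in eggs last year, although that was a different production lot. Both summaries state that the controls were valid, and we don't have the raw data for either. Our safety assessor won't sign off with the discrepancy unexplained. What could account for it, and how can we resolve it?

My best bet is a difference in the dose that reached the embryos, followed by a difference between lots. Valid controls only show that each assay could respond, so neither result can be dismissed yet.

1. Exposure may have differed through top dose, dosing day, vehicle or preparation. Acrylates can evaporate, hydrolyse or polymerise, so solutions should be fresh and analytically checked.
2. The lots may differ in impurities, stabiliser or polymer content. Compare certificates and analyse retained samples side by side, allowing for ageing.
3. Interpretation may have differed. A small increase, or one seen only at severely toxic doses, can receive opposite calls.

Start by requesting both full reports from the study directors, including per-egg counts, survival, dosing schedules, formulation records, historical controls and decision criteria, and confirm the sample code. Compare them in mg per egg under the same criteria. If the negative study stopped below the doses that were positive, you probably have your explanation. If toxicity after day-8 dosing capped it below 1 mg per egg, ask for fresh range-finding and a retest with a single day-9 dose and day-11 sampling, since older embryos may tolerate enough to show an effect.

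Otherwise, have the slides reread blind, then test both lots, coded, in one study covering the previously positive conditions. One positive lot implicates the material, while matching results point to study conduct.

If the old lot is gone, test the current one under those conditions. Agree the plan with your assessor first, including any OECD 487 follow-up, since acrylates often test positive in cultured cells yet negative in rodents.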